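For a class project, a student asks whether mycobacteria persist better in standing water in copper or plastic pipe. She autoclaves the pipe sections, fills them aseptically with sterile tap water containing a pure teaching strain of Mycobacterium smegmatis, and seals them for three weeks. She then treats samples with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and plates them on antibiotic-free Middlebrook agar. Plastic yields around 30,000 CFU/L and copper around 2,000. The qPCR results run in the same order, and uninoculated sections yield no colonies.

**1. When can a high count from standing water misrepresent mycobacteria, and does that apply here?**

It can happen when water carries a large mixed population, usually signaled by high heterotrophic counts. Enough other organisms then survive CPC to form most of the colonies, even where mycobacterial qPCR is high. This student put one strain into sterile water and sterile pipe, and her blanks stayed clear. There is no competing population, so she can count the colonies as M. smegmatis without correcting for identity.

**2. How should she analyze the plates?**

She should proceed in the ordinary way, dividing colonies on countable plates by the liters of original sample plated. She can then compare log-transformed CFU/L between materials, treating each pipe section as one replicate, and give the ratio with a confidence interval.

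**3. What may she conclude?**

Provided the replicates agree, water held in plastic yielded about fifteen times as many culturable cells as water held in copper. Because CPC kills some mycobacteria, she should describe the values as CFU recovered after treatment.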